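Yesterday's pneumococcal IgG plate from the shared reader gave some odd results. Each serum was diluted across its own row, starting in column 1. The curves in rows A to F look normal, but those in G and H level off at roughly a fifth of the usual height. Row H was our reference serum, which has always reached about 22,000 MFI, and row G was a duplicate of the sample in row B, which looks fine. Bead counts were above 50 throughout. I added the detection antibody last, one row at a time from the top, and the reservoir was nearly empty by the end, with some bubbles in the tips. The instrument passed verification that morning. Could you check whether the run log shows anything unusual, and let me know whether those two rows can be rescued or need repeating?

I'd repeat G and H, which almost certainly got too little detection antibody. They were filled last, with bubbles in the tips, and the normal duplicate in B clears that serum. Good bead counts and verification make a reader fault unlikely.

I don't have the run log, so can't check it, but look for warnings, pauses or changed settings from G1 onwards. An empty reservoir won't show up there. If the reader went down columns, a fault confined to two rows is even less plausible.

If you kept the plate cold and dark and beads remain, wash G and H, add fresh detection antibody for the usual time (then streptavidin-PE, if used) and reread alongside B. Recovery would confirm the cause, but treat those values as diagnostic only. Don't multiply by five, because the shortfall probably varied between wells.

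The bigger problem is that H was your standard, so reading A to F against it would inflate their concentrations. With only six sera, I'd rerun the whole plate. If serum is scarce, rerun the reference with B and one or two others, and use those to calibrate yesterday's good rows, provided the curves agree.

Next time, make about 20% extra detection mix plus the reservoir's dead volume, reverse pipette, and run the reference in duplicate in separated rows.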